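Seeing more intact cores in a mouse retrovirus preparation, a hasty reader would predict more DNA synthesis. Yet some additives preserve these protein shells without restoring full copying of the genome inside. The reason is unknown.

Long nerve branches in ageing mutant flies are similarly deceptive, because the membrane stain that reveals them stays bright as synapses deteriorate. In both cases the equipment remains visible after performance has slipped, so appearances overstate function.

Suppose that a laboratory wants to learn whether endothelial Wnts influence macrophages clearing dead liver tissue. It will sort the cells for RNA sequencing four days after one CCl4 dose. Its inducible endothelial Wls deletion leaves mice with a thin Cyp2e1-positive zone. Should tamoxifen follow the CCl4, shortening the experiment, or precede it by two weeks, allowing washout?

The second schedule relies on visible equipment too. Cyp2e1 activates CCl4, but like a core or a branch, it can be present without delivering. Mice deleted beforehand can show no detectable injury, possibly because too little is activated. Sequencing would then compare resting macrophages with those responding to necrosis, and the difference could be miscredited to Wnt signalling during clearance.

The laboratory should give CCl4 first, then three daily tamoxifen doses, with identically treated Cre-only controls and both genotypes without CCl4. Because other zonation mutants show reduced or unchanged injury, staining cannot predict any line's damage. Samples should go for sequencing only after day 2 blood levels of the liver enzymes ALT and AST, supported by histology, confirm comparable injury.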